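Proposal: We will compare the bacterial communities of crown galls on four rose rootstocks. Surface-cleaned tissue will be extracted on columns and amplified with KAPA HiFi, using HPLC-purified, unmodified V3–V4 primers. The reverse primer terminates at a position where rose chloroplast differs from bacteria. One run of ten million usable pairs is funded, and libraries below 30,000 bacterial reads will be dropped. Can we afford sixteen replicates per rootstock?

Review: Your replication depends on rejecting an abundant template through a built-in defect, while also using machinery that finds and removes defects. In such arrangements, quality control can quietly undo the selection.

The defect here is the primer's last base, and the quality control is KAPA HiFi's proofreading exonuclease. Once that base is removed, chloroplast can amplify again. Libraries would fall below your cutoff, beginning with the galls poorest in bacteria, so you would lose replicates and bias the surviving set. Reports are inconsistent, and I cannot say that this will happen in rose, but it should be settled before you fix the design.

Please protect the mismatch from the start by ordering a phosphorothioate bond between the reverse primer's last two bases. One such bond stops editing by this enzyme. Alternatively, amplify with non-proofreading Taq. Next, sequence a representative gall from each rootstock with both standard and modified primers, confirming organelle assignments against rose references. Chloroplast should be nearly absent, though mitochondria will persist unless they too have a terminal mismatch.

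Set replication from the lowest bacterial fraction in that pilot. With a 1.5-fold pooling margin, 64 libraries require 2.88 million bacterial reads, so commit to sixteen replicates only if that fraction reaches about 0.3.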